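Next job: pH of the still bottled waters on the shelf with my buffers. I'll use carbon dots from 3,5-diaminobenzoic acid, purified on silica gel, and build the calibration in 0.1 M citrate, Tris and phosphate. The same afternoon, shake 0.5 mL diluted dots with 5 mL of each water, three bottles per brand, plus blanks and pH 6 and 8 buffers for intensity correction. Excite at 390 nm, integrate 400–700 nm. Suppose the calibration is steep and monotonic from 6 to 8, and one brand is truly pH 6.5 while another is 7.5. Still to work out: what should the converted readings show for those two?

Your conversion works if the dots respond to pH in the waters much as they do in the buffers, so I would look at what differs between the two.

Temperature is one possibility, because fluorescence usually falls with warming and Tris shifts by about 0.03 pH units per degree. But your waters are on the shelf with your buffers and are measured the same afternoon, so they should be within a degree or two of each other. At a rough one or two percent of intensity per degree, that is a small error on a steep curve. You would need something like a refrigerated bottle against room-temperature standards for it to matter.

Composition differs more. The 0.1 M buffers are much saltier than typical bottled water, which can shift the dots' apparent pKa by roughly one to a few tenths of a unit. Your pH 6 and 8 buffers will not correct that, but it should move both brands in the same direction and leave most of the gap intact. Calcium and magnesium are weak quenchers, and strong ones such as copper and iron are normally too scarce in these waters to imitate a whole pH unit.

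The waters are also lightly buffered, and the pH 6.5 brand could drift upward as it loses carbon dioxide. That would matter with prolonged shaking or standing open, but much less with brief mixing in a capped tube. Purified dots diluted in plain water should add too little acid or base to compete with ordinary bicarbonate levels.

You should get converted readings of about 6.5 and 7.5, correctly ordered and roughly one unit apart, with the absolute values good to perhaps a few tenths. Go ahead as planned, using freshly opened bottles and reading soon after mixing.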